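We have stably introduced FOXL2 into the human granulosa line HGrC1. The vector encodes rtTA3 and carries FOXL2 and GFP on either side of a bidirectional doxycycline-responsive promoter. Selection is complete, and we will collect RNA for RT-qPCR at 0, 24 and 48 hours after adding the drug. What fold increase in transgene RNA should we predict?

Most people would start from the vector and predict a 10-100-fold rise. That assumes nothing activates the promoter before treatment. HGrC1, however, was immortalized with a Tet-Off system and still expresses tTA, which binds the same operators as rtTA3.

Consider where the RNA comes from. Let L be promoter leak, T the output driven by tTA, and R the output driven by rtTA3. Untreated cells make L + T. Doxycycline releases tTA and recruits rtTA3, giving L + R. Therefore:

Fold induction ≈ (L + R)/(L + T).

In an ordinary host, T is zero and the ratio is large. In HGrC1, T is substantial, so the ratio approaches R/T. Predict high expression from the start and a ratio probably near one. Continuous expression is documented in this line, but the flat response is inferred, so check it as follows.

1. Trace the line's derivation, listing its introduced regulators and the promoters of its immortalizing genes.
2. Isolate T by giving parental cells a Tet-responsive reporter without rtTA. Strong signal that doxycycline suppresses indicates tTA. Use parental cells for any tTA PCR too, since rtTA is closely related.
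3. Sample the complete line with and without drug at 0, 24 and 48 hours. Each PCR cycle doubles the product, so relative abundance is 2^(−ΔCt), where ΔCt is transgene Ct minus reference Ct. Dividing gives fold induction = 2^(untreated ΔCt − treated ΔCt).
4. Inspect baseline ΔCt and GFP, because division hides the starting level. A ratio near one suggests an already active promoter if transcript is abundant, and failed delivery or activation if it is scarce.
5. Measure parental growth in doxycycline, which may shut down tTA-driven immortalizing genes.

If tTA is active, treat FOXL2 as constitutive and compare several clones with identically selected GFP-only controls. For timed onset, use a cumate switch, transient transfection or a tTA-free host.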